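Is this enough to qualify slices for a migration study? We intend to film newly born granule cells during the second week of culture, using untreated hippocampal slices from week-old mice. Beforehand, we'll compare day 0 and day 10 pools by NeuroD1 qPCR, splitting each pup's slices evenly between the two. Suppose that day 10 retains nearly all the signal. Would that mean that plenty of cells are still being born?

Best answer: Variation between pups isn't the obstacle, since every animal contributes to both pools. The weak link is treating a tissue-wide RNA level as a birth rate because the gene is stage-specific in vivo. Once tissue is cultured, a message can outlast the process that it normally reports. With NeuroD1, maturing neurons may never turn it off, but that remains a guess. You could pass your slices and then find very little to film.

Your result wouldn't show continued production. Bulk NeuroD1 can look almost unchanged for two weeks in these slices, while granule cell births drop about 90% within one. Qualify them with DCX and Hes5 against freshly cut tissue. Both fall to around half by day 3 and eventually to 20–30%, and the real loss is greater still. Before committing to second-week filming, give sister slices BrdU on days 7–9 and count BrdU/Prox1 cells 14 days later.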